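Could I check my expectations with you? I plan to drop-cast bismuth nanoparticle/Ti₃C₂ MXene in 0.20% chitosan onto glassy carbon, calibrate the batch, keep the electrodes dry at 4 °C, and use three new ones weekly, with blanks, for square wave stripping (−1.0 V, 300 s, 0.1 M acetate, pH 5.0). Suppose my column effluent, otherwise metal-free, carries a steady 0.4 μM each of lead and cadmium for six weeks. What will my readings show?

My first thought is that you'll get a flat line near 0.4 μM for both metals. That is about 83 μg/L lead and 45 μg/L cadmium, comfortably measurable with a 300 s deposition, and using new electrodes avoids accumulated fouling.

What could undo that is the coating ageing while you rely on the original calibration, which would make later readings low. Would it lose enough activity in six weeks? Ti₃C₂ does oxidise, but that is mainly a problem in water and with warmth, and yours is dry, cold and embedded in chitosan. The bismuth may acquire a surface oxide, but holding it at −1.0 V reduces that back to metal. Detachment is mostly driven by soaking, stirring and repeated use, none of which the stored electrodes experience. I can see room for slight drift, but little reason for a large decline.

So the first expectation holds. After allowing for buffer dilution, you should read about 0.4 μM of each throughout, with electrode-to-electrode scatter of roughly 5–10%.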